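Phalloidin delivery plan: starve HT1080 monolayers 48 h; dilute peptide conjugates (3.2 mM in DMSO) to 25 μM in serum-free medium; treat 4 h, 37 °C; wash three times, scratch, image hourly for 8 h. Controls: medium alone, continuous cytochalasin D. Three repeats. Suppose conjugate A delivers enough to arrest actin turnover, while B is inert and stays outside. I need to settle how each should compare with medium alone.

I'll picture what one of these cells goes through. It first spends two days without serum, which reduces division and may slow it down. Would it be too sluggish for inhibition to show? HT1080 cells are strongly motile, with constitutive Ras signalling, so I expect a healthy monolayer to advance measurably in eight hours. The difference between medium alone and cytochalasin D will show how much range I have.

Next it meets the conjugate. Diluting 3.2 mM to 25 μM is 128-fold, so it also sits in about 0.8% DMSO for four hours, which the medium control never sees. To mimic delivery, that solvent would have to leave a substantial defect lasting for hours after removal. A starved cell may notice it, but this exposure is usually tolerated, and DMSO leaves within minutes during washing. I expect little lasting effect. B also carries the same DMSO, so solvent cannot explain a difference between A and B.

Then come the washes and the scratch. Does the cell treated with A recover while I image it? Its phalloidin is bound tightly to actin filaments, and any that dissociates is likely to rebind before it escapes. Removing the external supply should therefore leave it inhibited for much or all of the eight hours, without the continuous exposure that reversible cytochalasin D needs. It may change shape or retract, which the images will show. The cell treated with B simply loses the conjugate in the washes, before scratching briefly tears any membranes.

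I expect A to close the gap much more slowly than medium alone, with little advance and a curve near that of cytochalasin D. B should close at about the same rate as medium alone. Adding 0.8% DMSO to a control would tidy the comparison, but I don't expect it to change either result.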